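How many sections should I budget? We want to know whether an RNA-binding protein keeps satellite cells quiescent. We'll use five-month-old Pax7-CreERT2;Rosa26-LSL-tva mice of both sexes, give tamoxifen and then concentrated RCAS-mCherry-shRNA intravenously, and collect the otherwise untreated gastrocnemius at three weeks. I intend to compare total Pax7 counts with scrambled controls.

You would be counting a whole population after using a tool that favors only a few of its members. Such a tool may reach enough to study, while the unaffected majority hides their response. RCAS prefers dividing cells, so your totals could stay flat, and you might conclude that delivery is impossible without injury.

In fact, tail-vein doses on three consecutive days, starting three days after tamoxifen, can give scorable labeling in uninjured muscle. Experience elsewhere is mixed, so let a pilot set your budget. Measure the mCherry+ fraction of all Pax7+ cells, then divide the number of labeled cells you need per mouse by the yield per section.

Score only labeled cells. Scrambled controls should be over 95% Pax7+ and under 5% MyoD+. For each mouse, look for a higher MyoD+ fraction and a higher ratio of labeled fibers to labeled single cells.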